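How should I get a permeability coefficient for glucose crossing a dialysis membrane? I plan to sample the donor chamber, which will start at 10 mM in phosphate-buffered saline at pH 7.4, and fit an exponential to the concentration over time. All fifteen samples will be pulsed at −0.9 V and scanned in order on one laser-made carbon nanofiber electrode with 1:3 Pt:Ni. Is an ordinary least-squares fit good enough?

Sort out the readings before choosing a fit. Your electrode will lose oxidation current as you reuse it, pulse or no pulse. That decline can resemble glucose leaving the chamber and inflate the permeability, however well the curve fits.

Finish each scan with 60 s at −0.2 V versus Ag/AgCl, keeping the same drop on, and load the next sample afterward. This maintains the response better than 0 or +0.2 V does. Dilute samples into your calibration's linear range, collect the whole series this way, and fit your exponential to those concentrations.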